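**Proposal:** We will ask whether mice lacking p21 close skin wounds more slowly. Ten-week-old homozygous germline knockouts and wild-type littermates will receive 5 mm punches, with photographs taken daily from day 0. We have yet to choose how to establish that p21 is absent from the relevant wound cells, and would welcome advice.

**Review:** Genetic background is the customary concern, and littermate controls answer it.

The design also relies on a loss extending to every relevant cell, and overlooked cells can preserve a function. That can happen with drug-triggered ablation in p21-ATTAC mice. Heterozygotes may show no effect of a single dose, probably from low transgene expression, and late dosing misses cells active within hours. Findings there are mixed, so those experiments call for homozygotes, dosing at wounding and a depletion check.

Escape, though, needs some cell or some interval that the intervention doesn't cover. Your animals inherit two null alleles, so no cell can make functional p21 at any time. Ordinary genotyping for the null and wild-type alleles is enough. Assign the groups from that and proceed.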